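Dear colleague,

Anyone sequencing a clone of environmental DNA would assume that it holds one insert. Yet two unrelated fragments can join in one circle, with two copies of the vector. Short reads merge those copies, so the clone passes for one long stretch of a single genome.

People who cluster neural responses can also end up counting short. Their best-scoring solution tends to contain too few encoded variables, probably partly because related variables blur into one cluster. In each case, several things are entered in the books as one. That brings me to your proposal.

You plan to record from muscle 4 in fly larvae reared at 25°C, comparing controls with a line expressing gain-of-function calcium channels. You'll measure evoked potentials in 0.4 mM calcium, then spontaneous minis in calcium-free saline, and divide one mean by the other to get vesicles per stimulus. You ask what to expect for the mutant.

Your divisor is an event presumed to be single, like the clone's insert. If it hides extra members, it will be too big and your count too small. If yours is a strongly hyperexcitable line, its count could fall roughly 40% short, enough to disguise increased release.

No analogy could tell you this next part. Removing calcium abolishes these mutants' giant events, as does tetrodotoxin, but the remaining minis are still inflated, probably because some contain several vesicles.

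Please measure quantal size from evoked responses. Start near 0.14 mM calcium and titrate each genotype until about 80% of suprathreshold stimuli fail. The mutant may need 0.1 mM or less. Collect about 100 successes, take the first histogram peak above the failures, and divide your working response, corrected for nonlinear summation, by that.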